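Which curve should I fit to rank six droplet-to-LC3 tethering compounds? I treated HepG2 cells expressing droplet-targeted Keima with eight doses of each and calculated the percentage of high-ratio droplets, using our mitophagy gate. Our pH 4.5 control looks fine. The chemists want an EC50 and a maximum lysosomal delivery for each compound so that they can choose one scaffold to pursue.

Most people would fit a four-parameter logistic to those percentages, but that could penalize your best compound. Pushing lots of fat into lysosomes can raise their pH, so fewer arrivals cross the gate at effective doses. That can lower the plateau and distort the EC50. Your acid control would still pass, because the buffer sets its pH.

Before fitting, reset the gate to the 99th percentile of neutralized cells. Then collect z-stacks with tagged LAMP1 and a spectrally separate lipid dye. For each compound and dose, find the positive fraction among LAMP1-enclosed droplets (s), free droplets (b) and all droplets (p). Fit (p − b)/(s − b), switching to direct enclosure counts where s is close to b.

Also compare surface LAMP1 and triglyceride in cells and serum-free medium at about six hours. A compound that triggers lysosomal exocytosis delivers more than any snapshot shows, and your chemists should know that.

Support for this comes mostly from engineered tethers, and the error has not been quantified. If s stays high across your series, gating alone is fine.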